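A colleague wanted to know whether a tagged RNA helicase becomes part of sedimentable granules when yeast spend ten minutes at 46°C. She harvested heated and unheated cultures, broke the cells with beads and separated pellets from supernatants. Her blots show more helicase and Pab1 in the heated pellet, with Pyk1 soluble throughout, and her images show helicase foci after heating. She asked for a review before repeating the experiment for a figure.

Compare the helicase's pellet-to-supernatant ratio in heated cells with its ratio in unheated cells handled identically. That comparison carries the claim, and her native preparation is suitable for it.

Native fractionation can mislead after mild stress, when fragile associations may dissolve during lysis even though Pab1 pellets. Such experiments call for formaldehyde crosslinking before the cells are broken. Her only stress is 46°C, which produces sturdy granules, so she can repeat the work without that addition.

1. Harvest both cultures promptly when the heating ends, reserving a small aliquot to fix for imaging.
2. Break the cells with glass beads at 4°C. Use 50 mM Tris-HCl pH 7.6 containing 50 mM NaCl, 5 mM MgCl2, 0.1% NP-40, 1 mM β-mercaptoethanol and EDTA-free protease inhibitors.
3. Centrifuge for 10 minutes at 2,000 × g and 4°C so that intact cells do not contaminate the granule pellet. Set aside some cleared lysate as the total.
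4. Centrifuge the rest for 10 minutes at 10,000 × g and 4°C. Denature both fractions in sample buffer and probe for the helicase, Pab1 and Pyk1.
5. Divide pellet signal by supernatant signal, using unsaturated bands and the same loading proportions for both cultures. Look for a reproducible rise with heat while Pyk1 remains in solution.
6. Include another culture given 100 µg/ml cycloheximide 10 minutes ahead of heating, to test whether assembly depends on polysomes coming apart.
7. Count foci, and check their overlap with a marker before calling them stress granules, since other assemblies also sediment.

If the enrichment repeats, she can report that the helicase associates stably with sedimentable material after severe heat.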